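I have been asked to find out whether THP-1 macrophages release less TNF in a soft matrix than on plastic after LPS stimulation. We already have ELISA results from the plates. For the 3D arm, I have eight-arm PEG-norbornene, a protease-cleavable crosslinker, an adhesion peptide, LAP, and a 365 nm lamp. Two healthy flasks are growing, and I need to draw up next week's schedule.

My first instinct is to make macrophages on plastic, lift them, and cast them. But they can survive poorly under photopolymerization conditions that monocytes tolerate, possibly because of the radicals. A good count before casting wouldn't warn me, and I could mistake cell death for a muted TNF response.

So I'll encapsulate untreated monocytes and differentiate them in the gel. On Monday I'll cast 30 µL gels at 5 million cells/mL with 2 mM LAP, curing for two minutes at 10 mW/cm². They get 200 nM PMA in RPMI with 10% serum for 72 hours, apart from a few untreated controls. On Thursday I'll wash twice and switch to PMA-free medium before adding LPS.

I need live/dead confocal counts on days 1, 3, and 7 so I can follow survival and express TNF per viable cell. I'll also digest spare gels to see whether CD11b and CD68 resemble those of plate-derived macrophages.

The evidence is narrow and other labs' results are mixed, so I'll try both orders in a few gels before committing the rest.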